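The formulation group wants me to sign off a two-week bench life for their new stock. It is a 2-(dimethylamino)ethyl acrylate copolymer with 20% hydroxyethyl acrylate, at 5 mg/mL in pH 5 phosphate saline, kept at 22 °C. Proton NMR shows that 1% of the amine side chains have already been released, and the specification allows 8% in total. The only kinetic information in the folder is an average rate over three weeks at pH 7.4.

It is tempting to divide that average by 250 for the drop in hydroxide, but I would be badly overestimating the protection. For these polymers, I should expect only about a sevenfold slowdown early on and roughly twentyfold later. The neighbouring amines probably make bulk pH a poor guide, though that explanation is unproven. The average also conceals a fast opening phase. Above all, I need rates for each phase at pH 5 itself.

First I will work out what we can afford to lose. The budget is B = −ln(1 − 0.08), less −ln(1 − 0.01) for existing hydrolysis, which leaves 0.073. Dividing by an initial rate of about 0.016 per day gives roughly four and a half days. That rate is only a starting estimate for deuterated phosphate saline, so I will issue a provisional four-day label.

To find out whether two weeks is defensible, I will follow the released fraction x by proton NMR in their actual formulation. I will sample at once, several times during the first day, and then daily through the full fortnight. I will read the pH each time, since the polymer can overpower a weak buffer. If it drifts, I will repeat with adequate citrate–phosphate and have the formulation changed to match.

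Next I will plot −ln(1 − x) against time and fit two slopes, k1 and k2. The data will decide the breakpoint t1, which should be near one day. Using upper confidence bounds on both rates, my limit is B/k1 if B ≤ k1·t1. Otherwise, it is t1 + (B − k1·t1)/k2.

Finally, I will age a separate batch to that date and confirm that it passes. The label will cover only this formulation at this temperature, and two weeks stays unapproved until then.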